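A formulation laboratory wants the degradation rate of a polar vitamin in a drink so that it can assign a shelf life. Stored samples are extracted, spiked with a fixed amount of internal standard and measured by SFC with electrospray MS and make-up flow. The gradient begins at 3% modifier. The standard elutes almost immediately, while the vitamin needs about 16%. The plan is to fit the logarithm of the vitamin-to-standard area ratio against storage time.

Each peak area is the amount injected multiplied by the response while that peak passes through the source. Write the vitamin's area as A = aCV(1 + e) and the standard's as S = bV(1 + f). Here C is concentration, V is injection volume, a and b are constants, and e and f are fractional response errors.

For small errors, ln(A/S) ≈ ln(aC/b) + e − f. Injection volume cancels, but the response errors cancel only if they are shared. When they are independent, their variances add, giving this relation between relative standard deviations:

RSD(ratio) ≈ √(RSD(A)² + RSD(S)²).

The analytical contribution to the fitted rate's standard error is then RSD(ratio)/√Σ(t − mean t)², where t is storage time. The noisier peak thus dominates this part of the shelf life's uncertainty.

Here that is likely to be the standard. It elutes in mostly CO2, where the spray can pulse even with make-up solvent. Pulsing happens after separation, so steady retention times cannot exclude it. Shrinking f calls for more modifier when the standard elutes, while preserving the separation calls for starting below the vitamin's requirement. The procedure follows from these two constraints.

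1. Scout to 50% modifier and confirm the first analyte's elution composition, allowing for gradient delay.
2. Begin a few points lower, at about 12% for elution at 16%.
3. Inject spiked drink extract about six times at each of 12% and 3%. Compare the RSDs of S, A and A/S. Early MS scatter with steady UV areas implicates the spray.
4. Check resolution and the standard's clearance from the solvent front. If clearance fails, or A/S is noisier than A, use the isotope-labelled vitamin instead.

The algebra does not predict how much f will shrink. Evidence for the improvement is preliminary, and some systems may not pulse, so complete step 3 before measuring the storage series.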